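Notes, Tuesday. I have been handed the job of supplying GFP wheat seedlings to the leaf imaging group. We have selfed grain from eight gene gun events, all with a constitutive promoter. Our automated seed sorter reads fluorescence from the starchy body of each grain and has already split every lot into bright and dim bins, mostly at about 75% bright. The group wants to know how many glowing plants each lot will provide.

First I must germinate embryo halves from both bins of every event, pairing each seedling's fluorescence with its grain's reading. The sorter sees endosperm, which can glow above a dark embryo despite this promoter and a 3:1 split. My forecast for each lot will be its bright count multiplied by the fraction of tested bright grains giving fluorescent seedlings. Losing a tenth is only a loose guess for mature, machine-sorted grain, and an event could lose everything. I'll keep several events and check leaves before delivery.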